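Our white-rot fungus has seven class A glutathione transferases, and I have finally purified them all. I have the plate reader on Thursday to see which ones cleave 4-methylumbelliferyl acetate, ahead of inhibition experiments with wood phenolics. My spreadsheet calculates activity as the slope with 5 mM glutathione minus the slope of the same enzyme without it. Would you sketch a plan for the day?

Slopes recorded without glutathione can be real catalysis in this enzyme family. Adding glutathione makes some members faster and others undetectable, so your subtraction could give a usable enzyme a negative score. Change the spreadsheet to report two rates, each minus an enzyme-free blank with the same glutathione content. On Thursday, collect an hour of readings using 2 µM enzyme and 200 µM ester, including a mock purification to reveal contaminating esterase. Either rate being clearly positive qualifies an isoform as active. For the phenolics, omit glutathione and let inhibition report binding.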